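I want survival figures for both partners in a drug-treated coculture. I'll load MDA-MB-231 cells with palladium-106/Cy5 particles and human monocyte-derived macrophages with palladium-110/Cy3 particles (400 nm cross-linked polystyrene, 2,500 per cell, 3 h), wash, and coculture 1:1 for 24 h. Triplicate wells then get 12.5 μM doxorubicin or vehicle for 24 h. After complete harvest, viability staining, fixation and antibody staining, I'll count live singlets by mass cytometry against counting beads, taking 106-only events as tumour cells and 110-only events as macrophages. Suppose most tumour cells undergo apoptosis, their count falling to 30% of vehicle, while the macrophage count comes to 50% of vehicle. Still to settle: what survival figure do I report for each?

Your two counts depend on each barcode staying with its original cell, so consider what else the materials do. Cross-linked polystyrene and its palladium are durable, and the cyanine dyes are invisible to the instrument. Washing removes most free particles, and leakage between healthy cells should be modest. Fixation and staining losses should be broadly similar across wells.

Doxorubicin, however, also turns tumour cells into food for macrophages. Macrophages efficiently engulf apoptotic cells, and the indigestible particles come along and stay. One meal can deliver much of a tumour cell's palladium-106, making a living 110-positive macrophage double-positive. It still passes as a live cell and often as a singlet, but your 110-only gate discards it. Counting beads cannot correct that, and neither can vehicle wells, where corpses are scarce. With a 1:1 starting ratio and most tumour cells dying, there are enough corpses to relabel half the macrophages, which could explain their entire apparent loss.

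The reverse transfer should be much smaller, because tumour cells are comparatively poor phagocytes. Their count does also reflect growth arrest, since the vehicle cells keep dividing.

Report the tumour result as 30% of vehicle live-cell number, but don't report 50% macrophage survival. The true figure is probably considerably higher, possibly near 100%, although direct drug toxicity may contribute. Recount live 110-positive macrophages regardless of 106 in both arms, using CD45 or CD11b to confirm identity and checking that your DNA singlet gate retains those that have fed. Imaging can distinguish engulfment from doublets, and treated macrophage-only wells will check direct toxicity.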